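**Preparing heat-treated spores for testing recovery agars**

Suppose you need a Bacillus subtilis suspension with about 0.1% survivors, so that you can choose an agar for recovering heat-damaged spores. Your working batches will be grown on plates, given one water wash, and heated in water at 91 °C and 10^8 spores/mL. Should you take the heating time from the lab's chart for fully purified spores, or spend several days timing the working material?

Copying the chart would leave too many survivors, and you would choose an agar at the wrong level of kill. Crude plate-grown spores die more slowly than purified ones under these conditions, for reasons still unresolved.

1. Record the growth format and washing procedure, because a kill time belongs to the preparation measured.
2. Make once-washed and fully purified portions from each of two independent harvests, to separate cleanup from batch variation. Purification adds roughly a week.
3. Equalize preheating, storage time and viable counts, so that these cannot confuse the comparison.
4. Heat the pairs in water at 91 °C and count on one reference agar. Sample past 0.1% survival and read that time directly, because curves can bend.
5. Share one curve only if the times agree well within your tolerance. If the harvests conflict, work from the slower curve while testing more.
6. If the gap exceeds replicate variation, try a fixed one-wash procedure with its own heating time first. Confirm about 0.1% survival in a working batch before comparing agars.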